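A plant biologist would naturally assume that a tagged protein belongs wherever it glows. Yet I read that in leaf cells kept dark, a protein bound for the chloroplast's inner membranes can linger in the surrounding fluid, probably because insertion needs a light-driven proton gradient. My takeaway is that a correctly made, correctly addressed molecule may never arrive.

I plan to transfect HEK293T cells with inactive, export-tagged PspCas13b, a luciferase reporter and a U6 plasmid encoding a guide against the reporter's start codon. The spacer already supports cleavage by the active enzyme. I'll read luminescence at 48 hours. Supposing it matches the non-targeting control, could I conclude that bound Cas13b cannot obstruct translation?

My experiment also depends on an unverified journey, and whatever stalls on the way will look powerless. The counterpart of the stranded leaf protein is my guide, since U6 transcripts stay mostly nuclear even when Cas13b is exported. Ribosomes would meet little loaded protein, and I might dismiss a workable blocker. Even a spacer that cleaves can fail this way.

So I couldn't conclude that. Unlike the botanist, I need a new construct to fix delivery. I'll use the human U1 promoter, start transcription on adenosine, and replace the whole snRNA body with my guide, omitting the Sm site and stem-loop 4. Keeping the native downstream region and 3′ box completes a cassette that gives capped, exported guides. Then I'll retest the same protein and spacer under both promoters, each against its own non-targeting control.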